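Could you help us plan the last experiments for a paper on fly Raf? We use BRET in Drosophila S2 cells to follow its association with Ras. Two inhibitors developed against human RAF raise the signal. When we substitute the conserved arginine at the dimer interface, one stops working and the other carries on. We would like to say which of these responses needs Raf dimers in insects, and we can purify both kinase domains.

Start by finding out whether each inhibitor still binds the substituted protein. In human BRAF, this kind of change can cost some compounds severalfold in affinity while sparing others. Your contrast could therefore arise from unequal occupancy. Whether fly Raf behaves this way needs testing directly.

1. Determine a fluorescent ATP-site tracer's Kd on each purified domain, then displace it with each inhibitor. Calculate Ki = IC50 / (1 + [tracer]/tracer Kd), keeping protein well below the IC50 values and tracer depletion small.
2. Divide mutant Ki by wild-type Ki. Wherever binding has weakened, extend the Ras BRET titration accordingly, and compare both EC50 values and raw amplitudes.
3. Run Raf-Raf BRET over those doses, since a drug may still pair up the mutant.

Draw conclusions only for a compound that binds normally and produces no mutant dimers. In that case, a vanished signal supports dependence and a surviving signal supports independence. If neither inhibitor qualifies, describe the curves and leave the requirement in flies open.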